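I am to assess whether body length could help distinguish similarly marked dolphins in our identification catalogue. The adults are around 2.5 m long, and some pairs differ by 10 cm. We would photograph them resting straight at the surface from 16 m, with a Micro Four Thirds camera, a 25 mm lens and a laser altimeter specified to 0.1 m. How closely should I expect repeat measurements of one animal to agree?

I'm about to forecast precision from a data sheet, for a result proportional to a fairly small measured distance. That is risky twice over. Working conditions can add errors that the maker never counted, and a small distance turns those additions into large percentages.

Dividing 0.1 m by our height gives 0.6%, or about 1.5 cm of dolphin, so I would promise that a 10 cm difference is easy to see. But the aircraft tilts, and lasers can misread over water. If the real scatter is much wider, we could assign a sighting to the wrong animal or enter one dolphin twice.

Geometry can't tell me how much wider. In practice, this equipment gives a spread of around 2% at 16 m, probably reflecting an effective height error of 0.3–0.4 m. So I expect a standard deviation near 5 cm, and two measurements of one animal will sometimes differ by 10 cm.

From 40–50 m, the spread should be a third to a half as large, with much the same mean. That ratio rests on few animals, so I'll propose 45 m, forecast roughly 2–2.5 cm, and verify it with separate hovers over a float of known length before we use size to identify anyone.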